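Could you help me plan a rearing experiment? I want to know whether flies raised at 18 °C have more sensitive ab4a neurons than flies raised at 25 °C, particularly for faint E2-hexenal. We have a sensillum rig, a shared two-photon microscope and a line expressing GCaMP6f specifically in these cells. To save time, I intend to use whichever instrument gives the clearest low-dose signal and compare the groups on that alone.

You need both instruments. Cooler development can raise terminal calcium responses, probably through more and larger synapses, without detectably changing firing or transduction. Imaging alone could therefore suggest a sensitivity change that is not there. Electrodes alone can miss faint responses that terminal imaging detects, although evidence for that advantage is narrow.

1. Use your GCaMP6f line for everything, and test both groups at the same temperature.
2. Collect full spike dose-response curves. Give low-dose nulls confidence intervals and call them "not detected".
3. Image the terminals in the left and right glomeruli at 11 Hz, exciting at 925 nm. Go from dilute to concentrated, with solvent interspersed, using three 500 ms presentations spaced by 45 s.
4. Average ΔF/F across both outlines and all presentations, checking that it exceeds solvent and increases with dose.

If both curves shift toward lower concentrations, that supports greater sensitivity. If only calcium changes, report a change at the terminals, and examine synapse number, presynaptic inhibition and calcium regulation before proposing a hidden change in the antenna.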